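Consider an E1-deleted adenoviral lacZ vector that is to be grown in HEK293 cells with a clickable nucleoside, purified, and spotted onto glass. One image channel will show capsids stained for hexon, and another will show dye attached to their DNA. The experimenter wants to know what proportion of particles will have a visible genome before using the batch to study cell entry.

A genome is visible only if it incorporated the analog and the analog then reacted with dye. For full capsids, therefore:

Visible fraction = P(incorporation) × P(detection given incorporation).

The producer cell controls the first factor. With the customary ethynyl deoxycytidine, EdC, viral DNA in HEK293 or HER911 cells stays near background despite replicating. Kinase selectivity is a possible but unproven reason. By inference, the product approaches zero for particles, however good the detection. Thus we choose 5-vinyl-2′-deoxyuridine (VdU), which these cells do incorporate. Packaging favors late DNA, so we supply 50 µM from 4 hours after infection through harvest, having first checked nuclear labeling and infectious yield in a small culture.

The probe controls the second factor. Conventional tetrazines leave it negligible, whereas intercalation makes acridine orange–6-methyl-tetrazine react much faster. We fix and quench particles on polylysine, stain hexon in far red, and apply fresh probe at 50 µM in PBS for 4 hours at 37°C.

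Neither factor is guaranteed to equal one. We therefore measure their product as dye-positive hexon spots over total hexon spots, taking the cutoff from unlabeled particles stained alike.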